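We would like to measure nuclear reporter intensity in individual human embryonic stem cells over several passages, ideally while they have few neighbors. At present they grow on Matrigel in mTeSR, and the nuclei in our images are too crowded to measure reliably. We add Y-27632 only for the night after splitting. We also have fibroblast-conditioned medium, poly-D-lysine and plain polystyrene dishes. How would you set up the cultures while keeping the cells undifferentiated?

Use the untreated dishes with fibroblast-conditioned medium, and include 10 µM Y-27632 at every feed. Sustained ROCK inhibition relaxes the myosin II-dependent junctions that hold colonies together, and this medium allows the inhibited cells to attach to plain plastic.

Choose those conditions as a set. Simply extending the treatment on Matrigel is unlikely to be enough, and moving to bare plastic in mTeSR will leave the cells unattached. If you must retain mTeSR, coat with poly-D-lysine, keep the inhibitor, and accept more clustering and somewhat slower growth.

Dissociate with trypsin-EDTA and seed about 10,000 cells/cm². Take your images at the dish surface on days 2–3. Split every 3–4 days, because small clusters emerge by about day five.

The evidence is limited to one laboratory, so validate your line beside a colony culture. Oct3/4-positive cells should less often show lines of E-cadherin at shared borders, even if total E-cadherin is unchanged. Confirm Nanog expression and three-germ-layer potential, and check that colonies return when you replate on Matrigel without the inhibitor.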